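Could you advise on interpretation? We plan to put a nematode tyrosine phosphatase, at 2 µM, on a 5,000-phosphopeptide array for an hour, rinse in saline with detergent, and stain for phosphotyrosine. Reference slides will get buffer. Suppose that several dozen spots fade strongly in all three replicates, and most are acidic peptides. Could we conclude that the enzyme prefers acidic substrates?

Your two conditions differ in everything that comes with the enzyme, while your claim concerns just one of its properties. In such comparisons, side effects of the material get booked to the function under test. Fly rescue experiments have this difficulty: the insertion used to switch on a replacement gene can itself worsen the defect, possibly by disrupting another gene, so flies without it make a misleading baseline.

In your case, protein might settle on acidic spots and shield them from antibody, or a contaminant might attack them. Either could repeat perfectly and give you a convincing but false motif.

You could report reduced antibody signal, but not yet dephosphorylation. An inactive mutant can produce more hits than active enzyme, an observation that rests on little evidence and remains unexplained. Include one at 2 µM, remembering that shared hits may be trapped substrates. Orthovanadate at 100 µM should preserve signal, but it can block binding too, so also probe the slides with an antibody against your enzyme. Then follow soluble hits, a random non-hit and a known substrate by HPLC. Keep the motif provisional until rates of product formation support it.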